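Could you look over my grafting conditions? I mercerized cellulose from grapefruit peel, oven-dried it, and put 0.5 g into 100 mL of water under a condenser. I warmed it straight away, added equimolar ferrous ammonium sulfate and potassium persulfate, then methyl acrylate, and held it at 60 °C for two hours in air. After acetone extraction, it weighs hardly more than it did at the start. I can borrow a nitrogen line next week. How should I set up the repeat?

First stir the dry fiber slowly in its 100 mL of water for 24 hours at room temperature, then react it in that same water. Drying probably closes the pores, even after mercerization, and reswelling can turn almost no grafting into a gain approaching the fiber's own weight. Keep the iron equimolar and the condenser fitted. Nitrogen is unlikely to help in that setup. The evidence comes from one fiber, so compare soaked and unsoaked portions in replicate, weighing after extraction and drying, and lengthen the soak until the gain levels off.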